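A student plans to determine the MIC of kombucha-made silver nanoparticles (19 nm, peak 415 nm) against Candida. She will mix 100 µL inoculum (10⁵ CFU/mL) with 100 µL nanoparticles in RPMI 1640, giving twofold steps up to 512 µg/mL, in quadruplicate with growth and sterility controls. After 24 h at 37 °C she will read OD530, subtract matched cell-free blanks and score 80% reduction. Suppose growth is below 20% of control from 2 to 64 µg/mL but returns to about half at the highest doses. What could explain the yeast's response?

The apparent recovery needs comparing with the optical background. A Candida control might reach an OD of roughly 0.5, so a rise from below 20% to 50% represents about 0.15–0.25 units. Silver particles of this size give roughly 0.1 absorbance units per µg/mL per centimetre at their peak. If only 5–10% of that remains at 530 nm, a 0.6 cm well reads roughly 0.4–0.8 at 128 µg/mL and 1.5–3 at 512 µg/mL. At the top dose, a blank mismatch of about 10% could supply the whole rebound, with the reader also near its limit.

Such a mismatch is plausible. RPMI contains over 0.1 M salt, which encourages aggregation and shifts extinction towards 530 nm and beyond. Yeast surfaces and released material can alter aggregation and settling in ways that cell-free blanks do not reproduce. The resulting error grows with dose but is negligible at 2 µg/mL.

Real regrowth is the alternative. Concentrated particles collide faster and may settle out, while chloride, medium thiols and kombucha residues limit free silver ions. However, these effects more readily make activity plateau than reverse. For growth to return, 512 µg/mL must deliver less active silver than 2 µg/mL does, a loss of more than 250-fold per unit mass. That is possible with severe aggregation or enough carried-over ligand, but it demands much more than the optical explanation. The paradoxical growth seen with echinocandins involves cell-wall compensation and cannot be assumed for silver.

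The likeliest reading is that the yeast remains inhibited and the rebound is optical. The provisional MIC is 2 µg/mL, or at most that if no lower dose was tested. She should resuspend the high-dose wells, inspect them microscopically and plate dilutions alongside mid-dose wells and growth controls. Only counts well above the starting 5 × 10⁴ CFU/mL, or evident hyphal growth, would establish real recovery and point to reduced silver availability.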